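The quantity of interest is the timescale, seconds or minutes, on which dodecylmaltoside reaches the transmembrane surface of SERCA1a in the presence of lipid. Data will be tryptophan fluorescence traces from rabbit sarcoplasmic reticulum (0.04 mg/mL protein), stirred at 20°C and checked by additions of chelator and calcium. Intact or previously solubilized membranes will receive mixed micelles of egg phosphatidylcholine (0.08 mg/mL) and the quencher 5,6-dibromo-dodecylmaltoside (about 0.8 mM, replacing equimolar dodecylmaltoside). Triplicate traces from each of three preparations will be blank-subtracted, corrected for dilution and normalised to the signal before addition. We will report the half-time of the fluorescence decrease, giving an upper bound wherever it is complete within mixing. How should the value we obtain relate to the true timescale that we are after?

Bromine quenches tryptophan only at very short range, and most SERCA1a tryptophans lie in or near the membrane-spanning region. The fluorescence decrease therefore follows the arrival of detergent chains at that surface, with no appreciable delay from quenching itself.

The analogue would mislead us if bromination changed its behaviour enough to turn seconds into minutes, or the reverse. It retains the maltoside headgroup and twelve-carbon chain, and two mid-chain bromines should alter its critical micelle concentration and packing only modestly. At about 0.8 mM, both detergents are several times above that concentration and supply rapidly exchanging monomers. Even a twofold rate difference would leave the distinction we need intact.

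The measured half-time should thus be a fair estimate of the timescale for ordinary dodecylmaltoside. Previously solubilized membranes report exchange into an existing detergent and lipid belt, while intact membranes also include entry into the bilayer. A decrease complete within mixing will mean access takes a few seconds at most, and a resolved decrease will be read as the approximate access time.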